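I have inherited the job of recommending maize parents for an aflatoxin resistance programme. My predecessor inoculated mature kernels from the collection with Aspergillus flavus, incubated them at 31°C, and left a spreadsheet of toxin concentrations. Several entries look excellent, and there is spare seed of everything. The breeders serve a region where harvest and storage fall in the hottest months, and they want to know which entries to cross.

Before recommending anything, I need to know whether those entries stay clean in heat. Resistance depends partly on the living kernel, and it can give way at 35°C, where the fungus still makes plenty of aflatoxin. The spreadsheet's winner could end up as contaminated as a susceptible line.

I will retest all finalists concurrently at 31°C and 35°C, adjusting the upper setting to local field and storage records. Kernels must be intact and viable, with moisture, regional isolate and incubation time held constant. I want two runs of at least three replicates, measuring both toxin and spores.

My resistant and susceptible checks should separate at 31°C. If they converge when hot, I will keep the run, since resistance may really have failed. Killed kernels at both temperatures will help, because a rise confined to living kernels points to the host.

I will model log toxin by entry, temperature and their interaction, then favour entries whose worst mean is lowest. Evidence on how often heat defeats resistance is thin, so each candidate needs its own test.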